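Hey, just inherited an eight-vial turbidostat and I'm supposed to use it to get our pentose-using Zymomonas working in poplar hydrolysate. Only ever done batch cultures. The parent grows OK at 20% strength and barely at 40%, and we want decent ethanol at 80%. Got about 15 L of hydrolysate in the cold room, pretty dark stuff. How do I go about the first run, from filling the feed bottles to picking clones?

Start at 20% and ramp as growth recovers, allowing one to two months.

1. Pool the hydrolysate, adjust to pH 5.8, centrifuge and filter sterilise. Freeze 3 L for testing.
2. Prepare 20% and 80% feeds, both with 10 g/L yeast extract, 2 g/L monopotassium phosphate and matched sugars.
3. Autoclave vials and tubing, and calibrate the pumps. Check OD calibration at each strength, because colour reads as cells.
4. Run four 15 mL populations and an uninoculated control at 30 °C, stirred and vented without aeration. At 0.1 per hour, the four use about 1 L of feed weekly.
5. Inoculate at OD 0.1, grow as a batch, then cycle between about 0.3 and 0.6.
6. Blend feeds to raise strength five percentage points whenever growth holds steady for two days. Step back if it halves. If colour overwhelms the sensor, use timed dilutions.
7. Weekly, freeze glycerol stocks, check for contamination and change vials to remove wall growth. Measure xylose too, since constant glucose lets pentose use slip. If it does, add xylose-only passages.
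8. At 80%, or a lasting plateau, streak out and pick twelve colonies per population. Passage without hydrolysate, then compare ethanol and residual xylose against the parent in 80% batches.

If progress stalls early, try pH 6.2 to ease acetate stress, or detoxify with activated charcoal.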